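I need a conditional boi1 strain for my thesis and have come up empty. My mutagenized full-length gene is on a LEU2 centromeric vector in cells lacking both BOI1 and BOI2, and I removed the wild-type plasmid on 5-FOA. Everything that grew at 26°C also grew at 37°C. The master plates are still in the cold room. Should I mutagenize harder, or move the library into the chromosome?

Try those masters at 35°C first. Growth at 37°C does not clear a colony, because some boi1 mutants arrest at 35°C and recover two degrees higher. A heat-driven rise in PI(4,5)P2 may prop up their faulty lipid-binding domain, though that is unproven.

Make fresh replicas for 26°C, 35°C and 37°C, check each shelf with a thermometer, and read them on day two. Pick the rare colonies that fail at 35°C but grow at 26°C, and confirm them by serial dilution. Keep your centromeric vector, because that route has produced alleles where integration has not.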